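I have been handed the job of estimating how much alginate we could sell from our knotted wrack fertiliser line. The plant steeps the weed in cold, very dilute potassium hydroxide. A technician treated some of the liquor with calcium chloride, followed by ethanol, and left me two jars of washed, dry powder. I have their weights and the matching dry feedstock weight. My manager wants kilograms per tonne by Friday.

I should get sugar analyses on both jars before quoting anything. Our gentle steep may give calcium solids that are mostly something else, with fucose exceeding mannuronic acid. Pricing them as alginate could inflate revenue severalfold, though that expectation rests on sparse evidence. The ethanol jar might also hold alginate that calcium missed.

I will request hydrolysis and chromatography, including fucose, with a reference alginate to establish recovery. Recovery-corrected mannuronic plus guluronic mass fractions, times 0.907, times powder kilograms, divided by feedstock tonnes, gives my figure. Those sugars will decide the labels too.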